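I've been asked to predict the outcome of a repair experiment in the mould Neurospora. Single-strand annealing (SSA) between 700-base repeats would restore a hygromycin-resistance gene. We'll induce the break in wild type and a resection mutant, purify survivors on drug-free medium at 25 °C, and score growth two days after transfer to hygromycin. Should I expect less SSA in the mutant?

Between the event and my score lie further steps that I won't be watching. If any of them fails, a real positive reads as nothing. I'm reminded of cortisol sensors that depend on a DNA strand refolding: at some temperatures the hormone binds without a signal, probably because the strand is already in shape.

Annealing is my binding step, and outgrowth on drug is my signal. Fewer resistant isolates wouldn't surprise me, but the drop could exaggerate any SSA defect. Resection-impaired fission yeast can hold the correct product and still fail selection. With the cause unknown, I can only suspect this in a mould.

I won't equate sensitivity with failed SSA, then. I'll sequence junctions from 10–20 sensitive isolates per strain, using the drug-free stocks and including parental and resistant controls. The fraction with a rebuilt gene will tell me how much of that class to return to the SSA total. I'll also track cutting and product by qPCR. If SSA is simply delayed, its normal junction should accumulate later.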